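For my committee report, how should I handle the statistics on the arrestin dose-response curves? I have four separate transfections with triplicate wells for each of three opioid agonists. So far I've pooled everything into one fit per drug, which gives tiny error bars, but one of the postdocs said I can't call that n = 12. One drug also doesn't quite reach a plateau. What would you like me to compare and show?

The postdoc is right: your n is 4. Average the triplicates, fit each transfection separately, and take one pEC50 and one Emax per drug from each. Normalize to a reference full agonist run in the same experiment, such as DAMGO for the mu receptor.

If all three drugs were tested in each transfection, compare pEC50 by repeated-measures ANOVA with transfection as the matching factor, followed by Tukey's test. Use the log values, since EC50s are skewed. Compare Emax the same way, but before normalization (log fold response works well), because a reference fixed at 100% has no variance.

For the drug that doesn't plateau, extend the range by a log unit if solubility allows, checking for nonspecific effects in receptor-free cells. If it is nearly level and all four fits give well-defined tops, report the estimates and flag them as extrapolated. Otherwise, report its response at the highest concentration, give the EC50 as a lower bound, and compare fitted parameters only for the other two with paired t-tests. Don't fix its top at 100%, as it may be a partial agonist.

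Show mean curves with SD across the four experiments, alongside dot plots of individual pEC50 and Emax values, and report differences with 95% confidence intervals. The legend can read, "n = 4 independent transfections, each in triplicate."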